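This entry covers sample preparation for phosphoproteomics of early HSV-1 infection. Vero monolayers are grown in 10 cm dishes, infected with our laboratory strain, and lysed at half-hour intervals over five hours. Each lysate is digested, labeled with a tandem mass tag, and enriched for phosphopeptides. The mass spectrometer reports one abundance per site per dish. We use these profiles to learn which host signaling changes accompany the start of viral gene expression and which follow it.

1. **Plan the infection at 39°C.** This choice does most to keep a dish at one stage. After the customary cold binding and 37°C shift, cells begin expression over several hours, smearing brief phosphorylation events. Stricter entry control offers little, since much of the scatter seems to originate within the nucleus.

2. **Calculate inoculum for 20 PFU per cell.** Five would reach over 99% of cells, according to 1 − exp(−MOI). The larger dose is for timing: it roughly halves the lag between the earliest and median cell, though it hardly tightens the middle half.

3. **Adsorb for one hour at 4°C.** Rock every 15 minutes for even coverage, then rinse once with cold PBS to remove free virus.

4. **Warm quickly to 39°C and start the clock.** The small-chamber recipe is one volume of ice-cold medium, which guards against overheating, followed at once by four volumes at 42°C. Dishes warm differently, so rehearse with a probe in a spare dish.

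5. **Maintain 39°C until lysis.** Remove dishes singly, because cooling delays onset and makes runs inconsistent.

6. **Leave out serum starvation.** It offers no apparent extra synchrony under these conditions.

7. **Harvest a 39°C mock at every time.** Otherwise, host responses to heat will be credited to the virus.

8. **Validate before booking the spectrometer.** At both 37°C and 39°C, image a few hundred reporter-infected nuclei per well every ten minutes. Define onset as the point where a quadratic fitted to the early trace meets baseline. Compare interquartile ranges and first-to-median intervals across replicate wells, remembering that outliers affect the latter more. Check a native viral gene too, because support comes largely from the heat-responsive CMV promoter in Vero cells.

9. **Respect the limits.** Late stages may be no better aligned. Projects that need normal temperature or low doses should retain them and accept broader profiles.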